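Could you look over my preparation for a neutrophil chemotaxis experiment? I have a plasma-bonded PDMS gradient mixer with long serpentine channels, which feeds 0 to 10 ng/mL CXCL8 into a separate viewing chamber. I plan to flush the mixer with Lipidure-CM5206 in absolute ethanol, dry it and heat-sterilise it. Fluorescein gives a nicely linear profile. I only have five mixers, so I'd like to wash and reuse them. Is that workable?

Reuse is workable, but change the coating solvent first. Applied from ethanol alone, Lipidure may leave your serpentines taking up as much protein as uncoated PDMS. Fluorescein shows the mixing pattern but cannot reveal missing CXCL8.

1. In the fume hood, combine 2 mL absolute ethanol, 18 mL chloroform and 143 mg polymer to make 0.5 wt%. Chloroform swells PDMS, which probably lets the chains lodge in the wall.
2. Use one mixer for practice. Fill it from a glass syringe through PTFE tubing, empty it promptly, and inspect for warping or lifted bonds before treating the others. Leave the viewing chamber uncoated so that neutrophils can grip.
3. Try overnight venting followed by vacuum, continuing until the weight is steady and the channels regain their size. Leftover chloroform would harm your cells.
4. Sterilise, then flush with buffer.
5. Feed 10 ng/mL CXCL8 into both inlets and measure the outflow by ELISA.

This coating should tolerate several ethanol washes and heat cycles. The evidence is slim and limited to albumin, so repeat step 5 after cleaning.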